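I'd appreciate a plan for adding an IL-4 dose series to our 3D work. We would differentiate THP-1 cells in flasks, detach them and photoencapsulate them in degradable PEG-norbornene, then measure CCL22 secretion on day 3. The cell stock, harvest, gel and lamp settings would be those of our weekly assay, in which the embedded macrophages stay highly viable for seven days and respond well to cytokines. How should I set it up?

Your existing preparation will serve. The concern with this sequence is that THP-1 macrophages made on plastic can survive poorly in photocured PEG gels that suit them as monocytes. Where that happens, or survival in a similar gel is unknown, I favor embedding monocytes and differentiating them there. However, outcomes differ from lab to lab, and the deciding evidence is survival in your own system. Your macrophages already live and function well after this exact harvest and cure. Switching would cost you extra gels to confirm differentiation and make comparison with your weekly data harder.

Pool one harvest, take your normal viability count and cast replicate gels for every dose, including a vehicle control. Spread the doses across the casting order and plate positions. Add IL-4 to all treated gels at the same time, collect equal volumes of medium on day 3, and run a routine live/dead stain on the gels afterward. Repeat with independent cultures.

Go ahead with flask differentiation, and change only the IL-4 dose.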